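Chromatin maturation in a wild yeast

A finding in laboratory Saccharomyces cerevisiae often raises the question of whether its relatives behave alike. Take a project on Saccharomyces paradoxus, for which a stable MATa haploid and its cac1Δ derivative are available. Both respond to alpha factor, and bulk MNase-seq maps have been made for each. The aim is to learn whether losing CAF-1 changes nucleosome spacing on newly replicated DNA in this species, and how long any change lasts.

Maturation data arise by marking DNA as it is copied and recovering the marked nucleosomal fragments at intervals. They are trustworthy only if the mark leaves replication undisturbed in each strain. In S. cerevisiae, release into 50 μM EdU suits wild type but can activate the checkpoint and seriously disrupt S phase in cac1Δ. Delaying the harvest does not relieve this stress. The evidence is qualitative and confined to that mutant, so any use of EdU in another species calls for comparing S-phase progression and checkpoint activation with and without it.

Isotopes leave DNA chemistry intact. Apply this procedure to parent and mutant alike.

1. Culture with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until the DNA is uniformly heavy. Deuterium helps short fragments separate. The S. cerevisiae growth temperature is 30°C, so confirm that it suits the isolate.
2. Apply alpha factor for 90 minutes in heavy medium. Filter, wash and continue the arrest for 60 minutes in light rich medium.
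3. Wash and release into light medium at 23°C, omitting EdU.
4. Fix samples at roughly five-minute intervals between 33 and 60 minutes, and at 80, adjusting for the species' replication timing.
5. Digest with MNase, purify the DNA and load it into 1.4 g CsCl per gram of Tris-EDTA.
6. Spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
7. Take about 20 fractions. Dialyse and sequence the heavy-light (replicated) and heavy-heavy (unreplicated) DNA.
8. Verify that early heavy-light reads centre on origins and spread comparably in both strains.
9. Calculate DNA age as d/v, where d is the one-sided distance from isolated origins enclosing half the reads and v is fork speed, about 1.6 kb/min in S. cerevisiae.
10. Compare promoter-aligned peaks between fractions, corroborating spacing changes with dinucleosome lengths.

Expect roughly sixfold enrichment and no DNA much younger than five minutes. EdU remains better for earlier events in strains that tolerate it.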